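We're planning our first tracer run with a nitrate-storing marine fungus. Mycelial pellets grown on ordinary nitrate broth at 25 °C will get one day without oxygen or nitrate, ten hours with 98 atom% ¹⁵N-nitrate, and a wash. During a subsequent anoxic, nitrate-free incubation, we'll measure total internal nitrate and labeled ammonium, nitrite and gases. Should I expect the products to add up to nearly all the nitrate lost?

Your expectation rests on a fixed period of deprivation clearing out an internal supply. Cells run down their reserves at very different rates, and anything left over mixes with the refill. From then on, only part of the flow out of that reserve carries the label.

In your pellets, the leftover would be nitrate from the growth broth. Its consumption would register in full, but its products would escape all your ¹⁵N assays. I would therefore suspect a shortfall even if you have covered every pathway, and it would be easy to mistake for incorporation into mycelium.

Starved and reloaded diatoms can end up with only about half their store labeled, making a complete conversion look like 50% recovery. Your fungus could do better or worse, and a time-zero measurement will settle it. From each batch, set aside at least three portions of freshly washed pellets. Extract them by freezing and thawing several times, account for nitrate in the water they hold, and find the ratio of ¹⁵N-nitrate to total nitrate. Divide each product's gain in excess ¹⁵N by that ratio, and then add them up. It is this corrected sum that should approach the nitrate lost, if your list of products is complete.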